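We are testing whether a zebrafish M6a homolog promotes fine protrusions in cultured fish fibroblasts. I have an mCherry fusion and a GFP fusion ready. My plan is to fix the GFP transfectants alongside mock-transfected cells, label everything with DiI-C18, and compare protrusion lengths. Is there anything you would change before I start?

Yes, measure from the fusion's own fluorescence, and give controls the same tag on a non-tubulating surface membrane protein. DiI can leave thin induced tubules partly unlabeled, selectively understating their number and length. For a common stain, pair mCherry constructs with NBD-C6-sphingomyelin, which labels farther toward the tips. The evidence comes from just one protein, so check either dye against your homolog's tag in the same cells. Fixation can also erase or shorten protrusions. Compare tag-based counts and lengths before and after fixing both groups, and work live if either decreases.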